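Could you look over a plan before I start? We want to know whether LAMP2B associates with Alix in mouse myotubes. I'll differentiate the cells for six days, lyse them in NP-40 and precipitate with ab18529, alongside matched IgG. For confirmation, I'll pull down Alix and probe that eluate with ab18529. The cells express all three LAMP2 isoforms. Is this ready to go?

Not quite, because both directions of your experiment depend on one reagent telling near relatives apart. Two tests that share a recognition error can agree perfectly and both be wrong.

In human cells, ab18529 precipitates substantial LAMP2A, probably because the short tails are related, and LAMP2A associates with Alix and CD63. Your forward pulldown could thus collect Alix on LAMP2A, and the reverse blot could read that LAMP2A as LAMP2B. You would report a confirmed complex with the wrong isoform. The evidence comes from one human line, so in mouse this is a suspicion to test.

Probe your ab18529 eluate with a LAMP2A-specific antibody that works on mouse protein, running a LAMP2A pulldown beside it as a positive control. If LAMP2A appears, regard the capture as mixed. Then disrupt exon 9A alone, differentiate those cells, check that their lysate retains LAMP2B and Alix, and precipitate again. A band that disappears depended on LAMP2A. One that stays can be assigned to LAMP2B, provided that removing LAMP2B abolishes it.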